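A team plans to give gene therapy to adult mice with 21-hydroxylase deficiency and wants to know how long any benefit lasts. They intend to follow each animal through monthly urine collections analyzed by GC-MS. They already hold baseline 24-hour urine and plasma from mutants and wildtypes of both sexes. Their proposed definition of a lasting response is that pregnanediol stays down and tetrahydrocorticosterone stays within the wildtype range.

**Question 1. Could this definition give the wrong duration of benefit?**

Yes. Tetrahydrocorticosterone is undetectable in male urine whatever the genotype, so an untreated mutant male would already meet that half of the definition. It is useful only as supporting evidence in females. Pregnanediol might work, but it is a guess from human metabolism. Adult mice lack adrenal CYP17A1 and accumulate progesterone, which they hydroxylate extensively. The marker demonstrated in both sexes is tetrahydroprogesterone with three additional hydroxyl groups, tentatively assigned to positions 6, 11 and 16. The team should build its endpoint around that compound.

**Question 2. How should they establish the measurement before dosing?**

1. They should prepare methyloxime-trimethylsilyl derivatives of the baseline urinary steroids and record full scans.
2. Within each sex, they should seek peaks enriched in mutants, including those with no match in a human library.
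3. They should shortlist peaks consistent with C21H34O5. With one ketone and four hydroxyls, the derivative has a nominal mass of 366 + 29 + (4 × 72) = 683, with predicted fragments at m/z 652 and 562. These calculated values need confirming.
4. They should inspect the complete spectrum and retention index, since tetrahydrocortisol has an identical formula.
5. They should select quantifier and qualifier ions from the recorded spectrum. Unless an authentic standard is available, the identity is provisional and the values are semiquantitative.
6. They should set male and female cutoffs, test them in a separate set of genotyped mice, and check them against plasma progesterone.

**Question 3. If the marker falls and later climbs, has the therapy worn off?**

Possibly, but the marker is known from a single line at about five months of age, and neither its diagnostic accuracy nor its response to treatment is established. The team should sample untreated mutants and wildtypes of matching age and sex throughout, repeating the full scans as the animals grow older. If plasma progesterone falls and rebounds along with the urinary peak while the controls stay separated, they have good grounds for dating the loss of benefit.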